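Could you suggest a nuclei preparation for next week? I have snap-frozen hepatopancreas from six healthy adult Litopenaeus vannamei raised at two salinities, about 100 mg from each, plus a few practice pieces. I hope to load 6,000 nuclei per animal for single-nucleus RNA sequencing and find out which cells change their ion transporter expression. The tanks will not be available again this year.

Most people would reach for Tween-20, but bench experience with this tissue is that those preparations are unusable, though handling or digestive enzymes might be the cause. Omit the detergent. Put 30 mg straight from dry ice into 1 mL of cold salt buffer with BSA, mince for one minute and pipette for another. Strain through 40 then 20 µm, and wash cold with RNase inhibitor. Even smooth nuclei can give a failed library, so sequence a small pilot from your practice pieces first, and keep each animal's remaining tissue frozen.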